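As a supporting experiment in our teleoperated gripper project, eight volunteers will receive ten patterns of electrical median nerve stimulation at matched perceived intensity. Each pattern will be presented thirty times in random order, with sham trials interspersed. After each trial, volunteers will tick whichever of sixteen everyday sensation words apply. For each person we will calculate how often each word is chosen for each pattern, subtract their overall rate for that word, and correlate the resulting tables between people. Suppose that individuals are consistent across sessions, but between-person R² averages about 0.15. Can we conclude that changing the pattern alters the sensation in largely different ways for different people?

Your conclusion requires the low correlation to reflect what people feel, so consider what else could lower it. Random ordering, shams and intensity matching deal reasonably with order effects, guessing and simple strength differences. Thirty trials give a standard error of at most about 0.09 on each proportion, which could matter if pattern effects were small. However, provided the consistency across sessions holds for the tables after subtraction, noise is an unlikely explanation.

The harder step is from sensation to word. Subtracting each person's overall rate removes a general fondness for ticking "tingling", but it does not remove differences in what they mean by it. Imagine that two volunteers feel exactly the same change between patterns one and two. One marks it by choosing "buzzing" more often, and the other by choosing "vibrating". Both are perfectly consistent, yet their changes land in different columns and their tables correlate poorly. Nerve stimulation produces unfamiliar sensations with no agreed everyday names, so this is quite plausible with sixteen words to choose from. Your R² of 0.15 could arise from different sensations, different labelling or both.

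You can partly separate these with the data you already have. For each person, calculate the distance between the word profiles for every pair of patterns, giving 45 distances, and compare these between people, using each person's agreement across sessions as the ceiling. This asks whether the same patterns feel alike, whichever words are used. High agreement would point to a shared structure described differently. Low agreement despite reliable individual distances would support your interpretation much better, although people could still be attending to different aspects of the same sensation.

As it stands, you run a serious risk of mistaking differences in vocabulary for differences in sensation. Report that the patterns change people's descriptions in reproducible but individual ways, and let the distance comparison decide whether you say more.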